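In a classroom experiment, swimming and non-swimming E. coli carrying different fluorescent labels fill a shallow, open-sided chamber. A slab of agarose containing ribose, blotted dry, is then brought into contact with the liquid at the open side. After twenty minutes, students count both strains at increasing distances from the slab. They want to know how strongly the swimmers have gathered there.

Use the non-swimmers as the reference in the ordinary way. Count in 10 µm bands from the gel edge, divide each strain's profile by its distant plateau, and divide the swimmer values by the non-swimmer values. Ratios above one indicate accumulation.

A swimming reference becomes necessary when cells loaded around an existing plug leave an empty band, probably stagnant liquid that only swimmers cross quickly. Here the blotted gel met a suspension already in place, so both strains began beside it. A level non-swimmer profile confirms this.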